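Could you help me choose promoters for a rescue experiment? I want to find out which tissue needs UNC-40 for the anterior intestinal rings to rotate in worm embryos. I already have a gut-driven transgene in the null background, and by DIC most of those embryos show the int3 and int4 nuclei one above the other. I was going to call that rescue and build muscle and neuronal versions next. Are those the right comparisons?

Establish rescue by imaging cell membranes before you build anything else. Unrotated rings often hold dorsal and ventral nuclei, so the null itself can look nearly normal by DIC, and an inactive transgene would seem to work.

Put a gut membrane marker and a differently coloured general membrane marker into your line. Image transgenic embryos, their non-transgenic siblings and wild type every eight minutes or so, from before 340 minutes until about 395–440 minutes.

In cross-sections, mark the ventral neurons and the hypodermis between the dorsal muscle quadrants. A ring whose two cell boundaries still lie at those midlines has failed. Accept rotation only when both have moved the same way and the cells lie dorsal and ventral. For rescue, also require that the original right cell went dorsally, because mutant int2 sometimes turns unaided, usually backwards.

Base your conclusion mainly on int3 and int4, which should fail in almost all non-transgenic siblings. Once you see that baseline, muscle and neuronal constructs are sensible comparisons.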